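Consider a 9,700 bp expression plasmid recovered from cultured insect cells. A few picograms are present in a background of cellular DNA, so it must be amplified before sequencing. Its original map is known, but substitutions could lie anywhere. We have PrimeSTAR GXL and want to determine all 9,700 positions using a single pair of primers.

PCR products inherit their ends from oligos. Back-to-back primers include each binding site once, so both sites are overwritten. Reading them requires more than one lap.

Inward primers spanning d bases on a circle of length L permit products of d and L + d. The longer contains both sites internally. Geometry cannot predict yield, but with GXL it amplifies well despite its short competitor.

Therefore choose d = 130, purify the 9,830 bp product and read the internal sites. Variant recovery there is deduced rather than demonstrated, so check mixed calls with another pair.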